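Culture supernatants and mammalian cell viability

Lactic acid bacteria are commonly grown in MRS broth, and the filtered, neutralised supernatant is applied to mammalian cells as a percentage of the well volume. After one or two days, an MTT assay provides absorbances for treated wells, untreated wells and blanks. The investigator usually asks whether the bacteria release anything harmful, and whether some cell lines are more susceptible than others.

Both questions depend on first establishing how much broth each line tolerates. A 24-hour exposure to roughly 3% uninoculated MRS can halve the signal in BEAS-2B, although H69 cholangiocytes require nearer 30%. A customary 10% dose can therefore make broth injury look like selective bacterial toxicity. Neutralisation does not prevent this, and dividing by a severely injured control cannot correct it.

1. Prepare parallel twofold dilutions of supernatant and pH-matched broth. Cover 4% to 0.0625% for BEAS-2B or unfamiliar lines, and extend towards 40% for tolerant ones.
2. Calculate percentage viability as 100 × (treated − blank)/(untreated − blank).
3. Identify the highest broth concentration that preserves about 90% viability. For BEAS-2B, this may fall below 1%.
4. Within that limit, divide supernatant viability by matched broth viability. Compare lines only at concentrations that all of them tolerate.
5. Plot both curves relative to untreated cells. If they overlap, no toxicity beyond the broth's has been shown.

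The quoted tolerances are thinly documented and serve only to position a pilot. Measure them under the intended conditions, expecting lower limits with longer exposure.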